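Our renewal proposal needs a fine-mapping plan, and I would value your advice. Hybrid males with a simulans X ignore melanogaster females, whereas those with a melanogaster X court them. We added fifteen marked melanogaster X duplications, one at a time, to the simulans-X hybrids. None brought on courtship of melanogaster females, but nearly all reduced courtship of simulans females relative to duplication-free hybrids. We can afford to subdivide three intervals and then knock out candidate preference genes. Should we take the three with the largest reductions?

Those data cannot yet tell you which intervals to subdivide. Duplications or their markers may cut courtship by half or more, so you could spend the grant mapping lethargy. Meanwhile, a real preference locus could be hidden among the zeros. Pure melanogaster females probably present several deterrents, and one segment is unlikely to overcome them all. Make the first aim a rescreen with F1 females, which carry 7,11-heptacosadiene but are less strongly rejected.

1. Produce them by confining melanogaster virgins a few hours old with twice as many week-old simulans males.

2. Try all three female types with duplication-free hybrids and a few lines. Proceed if F1 females receive some courtship but clearly less than simulans females. Confirm that your melanogaster-X hybrids rank those two the opposite way.

3. Budget roughly 80 males per line for F1 females and another 80 for simulans females. Across fifteen lines, this gives about 80% power for a gap of 25 to 30 percentage points. Melanogaster females need a spot check at most.

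4. Call a male positive when he courts during three or more of the 30 minutes.

5. Choose intervals by the difference within each line: the proportion courting F1 minus the proportion courting simulans. Require a positive value and a significant Fisher's exact test after Holm correction. The other duplication lines are the proper benchmark, because they share the burden of markers and extra DNA.

6. Before subdividing a hit, see whether it courts simulans females perfumed with 7,11-heptacosadiene more than solvent-treated ones.

Make the knockouts conditional on that confirmation. The approach has a thin track record, and an effect may weaken or vanish in similar or smaller segments, so test an independent overlapping duplication early. Also tell the reviewers that negative intervals remain possible contributors, since duplications cannot reveal recessive melanogaster alleles.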